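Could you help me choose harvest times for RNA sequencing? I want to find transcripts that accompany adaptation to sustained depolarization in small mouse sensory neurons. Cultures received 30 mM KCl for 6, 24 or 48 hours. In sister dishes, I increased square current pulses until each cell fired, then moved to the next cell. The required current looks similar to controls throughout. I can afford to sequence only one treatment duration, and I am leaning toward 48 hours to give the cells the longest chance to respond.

Before choosing, repeat the recordings with slow ramps. A sudden pulse can fire a neuron despite reduced sodium current, probably by outrunning inactivation, so your cells may already have adapted unnoticed.

1. Patch each treatment group and its age-matched controls within an hour of washout, holding at −60 mV.
2. Give every cell 1 s ramps, adding 10 pA to the peak until it fires reliably or reaches 1 nA. Check that most controls fire within that range.
3. Find the smallest effective 1 s square pulse, then count spikes at one, two, three and four times that current.
4. Compare the fractions firing to ramps with Fisher's exact test. Compare ramp threshold currents with failures censored at 1 nA, then among responders alone. A cell that fails on ramps but spikes to a step belongs in your results.

Sequence the earliest duration with a clear, reproducible shift in the ramp outcomes. A change by 24 hours is plausible, but the time course is uncertain, so measure all three.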